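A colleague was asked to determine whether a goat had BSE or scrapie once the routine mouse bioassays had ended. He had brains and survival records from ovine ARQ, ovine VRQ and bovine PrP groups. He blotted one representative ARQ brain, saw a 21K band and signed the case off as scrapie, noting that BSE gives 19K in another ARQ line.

The sign-off is premature. Even known goat BSE gives 21K in some recipients, and consistency in one line does not carry over to another with the same PrP. He should blot every positive brain against line-matched references, then compare transmission efficiency, which is the fraction positive multiplied by a score that falls as survival lengthens. Lower efficiency in VRQ mice than in both other lines points to BSE. Exclusion requires that profile and blots both favour scrapie. Because the evidence is limited, he should verify the pattern in his controls.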